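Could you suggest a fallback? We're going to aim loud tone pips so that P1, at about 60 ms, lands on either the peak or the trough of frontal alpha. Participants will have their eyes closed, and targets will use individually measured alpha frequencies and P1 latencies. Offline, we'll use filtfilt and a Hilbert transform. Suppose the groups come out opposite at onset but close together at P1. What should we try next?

Many would blame individual differences in alpha frequency, but your targets already account for those.

Look instead at which samples go into the measurement. When a calculation reaches forward into a large event, that event can colour values dated before it. Filtfilt runs in both directions, so your P1 phase contains later evoked activity common to both groups. Where this opposes the ongoing alpha, it probably cancels the rhythm and then takes over, swinging the trough group toward the peak group. You could end up shifting targets that were right.

Zero-phase estimates can close to about 40° within 60 ms while causal ones remain near 170°. This happens despite correct onset phases, and isn't evidence that you missed.

Reanalyse before you record again. Fourier transform a raw window ending at P1, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal filter covering 0.75 to 1.25 times the person's alpha frequency, invert, and read the final angle. Report that as the P1 phase, and repeat with a window ending at onset to judge your aim.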